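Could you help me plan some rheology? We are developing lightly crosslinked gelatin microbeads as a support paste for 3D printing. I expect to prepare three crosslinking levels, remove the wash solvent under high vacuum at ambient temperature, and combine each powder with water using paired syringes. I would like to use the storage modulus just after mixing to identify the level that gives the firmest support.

Ordinarily one would dry everything on the pump and rank the readings, but that may confuse slow water uptake with low stiffness. In uncrosslinked porcine type A beads, a day at 0.001 Torr and 25 °C slows wetting severalfold and postpones gelation at 20 wt% in deionized water. An hour's soak brings them level with similarly soaked air-dried beads. Yours are crosslinked, so find out whether this carries over.

1. Halve a batch at each level. Pump one half down, and air-dry the other for 24 hours at 25 °C and around 25% relative humidity.
2. Place 20 µL of water on each powder and time its disappearance.
3. Measure each half's modulus after direct mixing, and on another sample soaked for 60 minutes before mixing. Match concentration, bead size, cycles and trapped air.

If the halves agree throughout, your drying can stay. A deficit cured by soaking reflects slow hydration, whereas one that survives points to a lasting change. With either deficit, choose your crosslinking level from the air-dried samples.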